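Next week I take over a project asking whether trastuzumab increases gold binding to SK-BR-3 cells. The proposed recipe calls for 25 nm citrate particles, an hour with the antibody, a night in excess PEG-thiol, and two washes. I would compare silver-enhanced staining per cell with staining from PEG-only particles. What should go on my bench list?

First on the list is proof that the washed particles recognize HER2. Giving unmodified antibody an hour's head start is no guarantee, because it can be undetectable by the end of this recipe. Not every lab sees that, so I'll run my finished gold and the PEG-only control over blocked HER2 spots.

I'll also order OPSS-PEG-SVA, a sulfur-terminated linker that keeps around half the added antibody attached. If only the trastuzumab particles stain strongly, I'll go straight to cells. If they don't, I'll put the linker on the antibody and remake the batch from bare gold.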